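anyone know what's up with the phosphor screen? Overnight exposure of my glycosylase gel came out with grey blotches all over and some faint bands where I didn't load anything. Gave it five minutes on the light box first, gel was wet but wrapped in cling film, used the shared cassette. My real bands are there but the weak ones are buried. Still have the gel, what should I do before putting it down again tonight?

Most likely the screen still held someone else's image, since five minutes may not clear strong bands. Radioactive contamination of the screen or cassette comes next, and leaked moisture could explain the blotches.

Erase for 30 minutes and scan. If ghosts remain, erase again. Once blank, leave it in the empty cassette for a few hours and rescan. Returning signal suggests contamination, so survey both with a Geiger counter and decontaminate, using screen cleaner on the screen. If marks persist, borrow another screen and cassette.

For tonight, dry the gel if it will tolerate it. Otherwise blot it and double wrap it in fresh film, dry outside and wrinkle free. Keep a wet gel frozen meanwhile to limit band diffusion, then thaw it and wipe off condensation before exposing.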